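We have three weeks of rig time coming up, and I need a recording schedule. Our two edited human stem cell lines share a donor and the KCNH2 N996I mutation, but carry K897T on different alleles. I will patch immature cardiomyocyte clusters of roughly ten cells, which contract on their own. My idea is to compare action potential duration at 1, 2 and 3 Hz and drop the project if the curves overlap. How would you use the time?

Spend the first part of every recording with the stimulator off. For this allele pairing, in immature clusters of one background, spontaneous beats are known to show a duration difference that pacing misses. Your curves could overlap even though the lines differ.

Use perforated patch with zero holding current. Once the rhythm is stable, average ten or more successive beats for duration at 90% repolarisation, cycle length, upstroke velocity and take-off potential. Read the last just before the upstroke, since the most negative diastolic voltage can miss the difference. Should the longer-duration line beat more slowly, compare clusters whose cycle lengths overlap.

Next, deliver 3 ms pulses at 1 Hz and 1.2–1.3 times threshold, let duration stabilise, and measure again. Name the spontaneous and 1 Hz durations as endpoints now, testing each at 0.025.

Give 2 and 3 Hz the lowest priority. Slowly repolarising clusters can stop following there, biasing what remains. Report the proportion captured at every rate you use.

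Keep the project open until you have analysed both endpoints.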